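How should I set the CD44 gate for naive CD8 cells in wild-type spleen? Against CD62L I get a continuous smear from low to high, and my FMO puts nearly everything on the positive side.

Set the gate between CD44 low/intermediate and CD44 high, ignoring the FMO boundary. Naive CD8 cells express some CD44, so your result is normal. The FMO only shows where background ends.

- Gate live, single CD3+ CD8+ cells and view CD44 against CD62L as a contour plot with biexponential scaling.
- Find the dense CD62L high population and put the cutoff at its upper CD44 edge, where it thins into the central memory shoulder.
- Use the CD44 bright, CD62L low cells as your landmark for high expression. CD4 cells in the same tube often separate better and make a useful cross-check.
- Keep the gate fixed across samples stained together. Expect roughly 60 to 80% naive cells in young adult B6 mice, and fewer with age.

If there is no shoulder, titrate CD44, check compensation and include an old spleen, whose abundant memory cells make the boundary clearer. Adding CD122 also helps, since naive cells are low while central and virtual memory cells are high.

If CD62L is smeared too, suspect shedding, and use fresh cells kept cold and stained promptly.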